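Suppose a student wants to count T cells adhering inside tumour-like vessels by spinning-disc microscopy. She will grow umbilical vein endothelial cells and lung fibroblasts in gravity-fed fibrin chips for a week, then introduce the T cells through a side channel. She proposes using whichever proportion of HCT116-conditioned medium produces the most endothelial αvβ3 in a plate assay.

**1. Where will her selection rule lead?**

It will favour a high dose. The plate signal is already almost threefold at one-third and continues upwards. Yet from one-half onwards, chip networks develop extreme shapes and unreliable perfusion, a pattern that has been seen but not put into failure rates. A low adhesion count could then simply mean that few T cells entered.

**2. What should she compare instead?**

She should assess dextran passage and vessel width on day seven. After 24 hours in complete EGM-2, she drops VEGF and FGF. At 48 hours, she assigns a few chips each to zero, one-third and one-half conditioned medium. Another group gets one-half cell-free DMEM with serum, to reveal whether the base medium alone disrupts flow.

**3. Which condition should receive the T cells?**

She needs vessels that are changed but still accessible. One-third gives perfusable vessels about one and a half times the control width. She should confirm this in her chips and use one-third, going lower if it fails while unconditioned networks perfuse.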